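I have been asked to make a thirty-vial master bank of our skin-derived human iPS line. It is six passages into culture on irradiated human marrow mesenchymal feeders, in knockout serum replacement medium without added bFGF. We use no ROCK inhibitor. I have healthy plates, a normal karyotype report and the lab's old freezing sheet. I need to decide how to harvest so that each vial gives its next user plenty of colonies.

The standard choice would be collagenase clumps, with some bFGF at thawing, but both can cost colonies on these feeders. Clumps are favored because lone cells usually die. What I need, though, is colonies per vial, and full dissociation tends to supply more here, perhaps because it makes many more starting units and lets DMSO enter evenly. Added bFGF lowers recovery as the dose rises, and delaying it two days only partly helps.

My cultures are already adapted, so I can go straight to these steps.

1. I will rinse with PBS and put 1 ml of Accutase in each well of the six-well plate.
2. I will incubate at 37°C until the colonies come apart readily. Nine minutes is a starting guess that has not been optimized for freezing.
3. I will pipette gently to single cells, add about 4 ml of medium, strain out aggregates and count.
4. I will spin for five minutes at about 200 × g and freeze one well per vial by our DMSO procedure.
5. I will thaw onto fresh mesenchymal feeders and leave bFGF out for the whole recovery.

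Support for this is thin and does not separate the enzyme's effect from that of clump size, so a pilot comes first. I will freeze matched wells by this route and by the old sheet, thaw each into triplicate wells, and count undifferentiated, alkaline phosphatase-positive colonies near day 12. Yield per harvested well is the mean count divided by the fraction of a harvested well seeded into each recovery well. If I seed one twelfth, I multiply by twelve.

Dissociation can select abnormal clones, so I will repeat the karyotype and pluripotency markers after recovery. Long-term quality remains an open question, and I will not assume any of this applies to mouse feeders or feeder-free plates.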